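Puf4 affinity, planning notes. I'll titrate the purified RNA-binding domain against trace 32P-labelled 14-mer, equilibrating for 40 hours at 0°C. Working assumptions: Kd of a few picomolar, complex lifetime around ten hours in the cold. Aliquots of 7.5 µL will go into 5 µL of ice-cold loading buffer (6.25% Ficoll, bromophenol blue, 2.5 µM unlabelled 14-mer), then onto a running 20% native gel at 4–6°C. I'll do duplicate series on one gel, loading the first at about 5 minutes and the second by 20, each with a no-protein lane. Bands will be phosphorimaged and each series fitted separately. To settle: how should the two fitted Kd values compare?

What changes between the two series is about 15 minutes in loading buffer. The unlabelled RNA is then at 1 µM, so I should treat any labelled RNA that dissociates as permanently lost from the complex. With a ten-hour lifetime, though, that costs only about 0.8% at five minutes and 3.3% at twenty. I'd need a lifetime nearer an hour, through warming or competitor-assisted release, to see a substantial loss, and neither seems likely in this mild, ice-cold buffer.

Even then, first-order loss removes the same proportion at every protein concentration. It lowers the plateau without moving the midpoint, provided I fit the amplitude. The chase also prevents new labelled complexes from forming during the wait.

I also wonder whether 40 hours is enough to equilibrate. It is four lifetimes, so even the slowest, lowest-protein samples should be about 98% of the way there, and both series share that small shortfall.

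I expect the two fitted Kd values to agree within experimental error, at a few picomolar provided the labelled RNA is well below Kd. The second series may have a plateau about 2–3% lower, probably lost in the scatter.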